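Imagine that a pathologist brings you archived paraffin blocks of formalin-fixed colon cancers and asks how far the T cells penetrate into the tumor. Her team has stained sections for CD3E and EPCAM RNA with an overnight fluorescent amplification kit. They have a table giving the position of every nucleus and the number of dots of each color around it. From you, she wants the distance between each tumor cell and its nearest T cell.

Before you measure anything, consider what one false T cell does. It shortens the distance for every tumor cell around it. Her kit uses hybridization chain reaction, and its standard 60 nM hairpins can leave nonspecific dots overnight. Stop early, though, and real dots fade into the tissue's autofluorescence.

So turn the other dial, which is concentration. Stain fresh sections with 6 nM of each hairpin, meaning 1 µL of each 3 µM stock in a final 500 µL. Heat and cool the hairpins separately as usual, and keep the full 12 to 16 hours.

Only one laboratory's experience supports this advantage, so try 20 and 60 nM on neighboring sections too, with a probe-free partner for all three. Those partners tell you how many false T cells to expect. Take the lowest concentration that still finds the unmistakable ones.

Then exclude cells that shine in an unstained channel, call positives from the upper tail of the counts, and check that they look like lymphocytes and seldom carry EPCAM. Now you can measure her distances.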